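Phage display is meant to fish a few useful proteins out of millions by repeated rounds of capture and regrowth. Three or four rounds are customary. Rare sugar-binding proteins, however, may gain ground only modestly each round, perhaps because they grip weakly and their phages grow slowly, and can need six to eight.

The general difficulty is that a stopping rule built around strong performers makes gradual success look like failure.

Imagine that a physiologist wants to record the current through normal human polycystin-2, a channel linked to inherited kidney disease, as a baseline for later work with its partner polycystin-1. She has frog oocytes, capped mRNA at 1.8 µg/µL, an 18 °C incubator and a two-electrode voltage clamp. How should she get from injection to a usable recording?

She too must decide when to stop waiting, and habit offers a figure drawn from easier cases, which a slow starter will miss. The usual two or three days of incubation are her three or four rounds, and the current is her undiscovered binder. Following custom, she would call a functional channel silent.

Unlike selection rounds, her wait cannot be calculated from an enrichment rate. Slow accumulation at the cell surface is only a plausible explanation, and the schedule comes from limited experience: 90 ng of mRNA produces no detectable current on days 3–5, but a measurable one on day 7.

The overactive mutant F604P would make a poor baseline, because polycystin-1 can reduce its inward current while boosting the normal channel's. She should inject 50 nL of her normal mRNA, delivering 90 ng, and prepare enough cells to survive a week. On day 7, she should record in buffered 100 mM sodium chloride without added calcium, alongside water-injected oocytes of the same age.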